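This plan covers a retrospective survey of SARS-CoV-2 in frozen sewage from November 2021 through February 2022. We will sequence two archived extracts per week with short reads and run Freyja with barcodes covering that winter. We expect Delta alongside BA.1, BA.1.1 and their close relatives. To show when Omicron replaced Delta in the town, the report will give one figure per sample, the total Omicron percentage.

Freyja's root barcodes misallocate abundance among neighboring lineages even at good depth. That would matter if we were reporting BA.1 separately from BA.1.1, and we would then fit haplotypes with WEPP. Here, however, those neighbors all fall inside the single Omicron total, and Delta is genetically distant. Whatever BA.1 wrongly loses to BA.1.1 stays in the sum. We will therefore run Freyja as planned, add up all Omicron lineages in each sample, and plot that total against collection date.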